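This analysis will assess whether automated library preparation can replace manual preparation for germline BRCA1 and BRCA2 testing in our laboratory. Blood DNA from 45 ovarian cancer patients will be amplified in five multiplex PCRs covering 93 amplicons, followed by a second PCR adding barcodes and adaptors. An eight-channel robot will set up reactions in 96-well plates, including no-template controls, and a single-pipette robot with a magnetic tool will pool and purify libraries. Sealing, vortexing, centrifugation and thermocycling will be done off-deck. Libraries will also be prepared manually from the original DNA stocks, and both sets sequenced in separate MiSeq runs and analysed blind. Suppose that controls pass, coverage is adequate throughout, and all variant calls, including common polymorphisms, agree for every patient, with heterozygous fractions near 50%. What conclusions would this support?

Let's start with what the sequencer counts: amplified molecules carrying each patient's barcode. Those could come from the right DNA, a neighbouring well or an earlier library. So what would we see if the robot were doing a bad job?

If it swapped samples, the polymorphism patterns would disagree with the manual set. If it mixed them substantially, heterozygous fractions would drift and unexpected alleles would appear at homozygous sites. Off-deck sealing and vortexing offer opportunities for that, but changing a germline call would generally take contamination of roughly ten percent or more. Our clean blanks and balanced fractions argue against it. Could the manual results simply be echoing a robot error? We went back to the original stocks and sequenced separately, so that is very unlikely, and trace carryover between runs could not reproduce 45 genotypes.

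Next, could both methods agree and be wrong? They share primers, so a primer-site variant could hide an allele in both, and whole-exon deletions or duplications can escape ordinary amplicon calling. Those are real limits of the assay, but changing who does the pipetting does not introduce them, so they leave our comparison intact.

We can conclude that automated preparation matches manual preparation for the variant types represented and can replace it for blood DNA with this panel and workflow, including its off-deck steps. Agreement in all 45 patients gives a lower 95% confidence limit of roughly 92% for per-patient concordance. We would keep routine contamination and coverage checks, along with existing testing for large rearrangements.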